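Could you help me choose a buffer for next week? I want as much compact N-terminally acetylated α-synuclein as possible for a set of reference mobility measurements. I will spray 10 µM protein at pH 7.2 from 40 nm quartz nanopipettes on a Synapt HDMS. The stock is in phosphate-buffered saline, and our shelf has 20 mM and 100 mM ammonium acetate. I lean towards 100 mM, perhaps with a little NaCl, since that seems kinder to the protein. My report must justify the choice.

Take the 20 mM buffer and leave out the NaCl. Your protein is disordered, with oppositely charged ends, and higher ionic strength can push its ions to higher charge and larger collision cross section (CCS). NaCl can almost eliminate the compact ones. That direction reflects expansion in solution and is not set by sodium adducts. The likely reason is that salt screens attraction between the ends.

1. Exchange the stock thoroughly into 20 mM ammonium acetate at pH 7.2. Even dilute phosphate gives more extended ions, so simply diluting the saline is a poor substitute.

2. Since your justification depends on the direction, prepare 20 mM ammonium acetate, 100 mM, and 100 mM plus 25 mM NaCl in triplicate. Match the pH, protein concentration and emitters.

3. Run every sample with a 1.0 kV capillary, 30 °C source, 18 V cone and 5 V trap.

4. Normalise each charge state's CCS distribution to unit area, multiply it by that state's intensity, and sum over all states. Expect a mean about a tenth lower at 20 mM than at 100 mM, with some extended ions remaining.

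5. Using one CCS boundary throughout, measure the compact fraction. Also record the absolute intensity of the compact ion you intend to use, including its adduct peaks.

6. If you need a still lower CCS, try 20 mM Tris-HCl, which gives roughly another tenth with nanopipettes. Whether it compacts the chain or just lowers its charge is unknown.

7. State that your buffer is far from physiological. Before claiming a solution change in your own samples, confirm it by diffusion NMR or small-angle X-ray scattering, because salt may also alter charging or suppress low-charge signals.

Record the reference set at 20 mM without NaCl unless a saltier sample gives you more compact ions.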